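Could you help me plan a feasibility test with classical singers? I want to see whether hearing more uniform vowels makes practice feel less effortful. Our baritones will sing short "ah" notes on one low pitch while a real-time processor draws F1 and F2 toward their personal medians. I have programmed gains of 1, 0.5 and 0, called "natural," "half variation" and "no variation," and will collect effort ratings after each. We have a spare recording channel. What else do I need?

Use that channel for the headphone feed, and name the conditions after measuring it. The processor's tracking and filtering errors can rival a singer's small deviations. In speech, gain 0 can leave something like half the measured deviation. I cannot say how well that carries over to singing, so run a pilot.

1. Record a baseline, then gains 0 and 1.
2. Track microphone and headphone formants with independent offline software, averaging over 40–60% of each note.
3. Convert F1 and F2 with c = 1200 × log2(F / baseline median), using each singer's offline medians for that window.
4. Find D = sqrt(c1² + c2²) per note and R = mean heard D / mean produced D per singer.
5. Check that gain 1 yields roughly 1, and examine tracks for errors or steady offsets.

If gain 0 gives about 0.5, it is your "half variation" condition, and you have no "no variation" condition. Raise the gain for the halfway condition only if R is clearly lower. Relate effort to R, since unchanged ratings would speak only to the reduction you achieved.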